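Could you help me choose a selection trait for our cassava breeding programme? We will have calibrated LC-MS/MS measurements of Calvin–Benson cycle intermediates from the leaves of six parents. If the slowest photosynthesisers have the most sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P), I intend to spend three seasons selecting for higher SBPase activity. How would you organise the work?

First, find out how much of each parent's SBP takes up ¹³CO₂. In cassava, about half can remain unlabelled after an hour while other intermediates label heavily. Nobody knows why, but the total then exaggerates any restriction at SBPase, however good your calibration. You could spend three seasons on the wrong trait.

Label about three leaves per parent with 420 ppm ¹³CO₂ at growth light and temperature. Freeze-clamp them in the light at 30 and 60 minutes, and compare SBP, S7P and ribulose 1,5-bisphosphate with unlabelled controls. If all three label poorly, check gas delivery and photosynthesis, then repeat. If all label well, keep your totals.

Where SBP alone stays substantially unlabelled, try f ≈ 1 − m₀, with m₀ being the fully unlabelled fraction once labelling levels off. Put (SBP × f_SBP)/(S7P × f_S7P) beside each parent's raw ratio, because this adjustment is unproven.

Meanwhile, compare the parents' profiles with and without SBP, and trust the differences found both ways. Keep SBPase on your shortlist if its case survives labelling, and commit no field seasons to it before then.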